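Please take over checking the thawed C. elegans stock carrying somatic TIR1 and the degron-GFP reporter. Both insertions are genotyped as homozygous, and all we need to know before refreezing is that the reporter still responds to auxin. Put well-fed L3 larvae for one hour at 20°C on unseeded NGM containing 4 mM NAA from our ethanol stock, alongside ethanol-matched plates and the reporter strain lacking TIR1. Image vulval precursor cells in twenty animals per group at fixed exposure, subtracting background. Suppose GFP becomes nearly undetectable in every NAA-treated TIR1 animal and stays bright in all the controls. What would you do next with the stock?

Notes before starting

All I need from this stock is a yes or no on auxin response. Going from bright to nearly undetectable means losing perhaps ninety percent of the signal, or three to four halvings in an hour. That implies a half-life of fifteen to twenty minutes or less, which is reasonable for TIR1-driven degradation at 4 mM NAA. Ordinary GFP lasts many hours, and vulval precursor cells could divide at most once in that time, so neither halted expression nor dilution comes close.

The ethanol and the hour without food could stress the larvae. Depending on stock strength, the plates probably contain around one percent solvent, but the matched animals get the same exposure and fast and remain bright. NAA itself might conceivably dim GFP or harm the cells at this concentration, except that the reporter strain without TIR1 keeps its signal. The loss therefore needs both the compound and TIR1.

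I could miss these small cells through poor focus or bleach an occasional animal. That would scatter failures across groups, though, and would hardly pick out all twenty treated worms while sparing every control at the same exposure. Background subtraction errors are also tiny beside a difference this large.

Could the thawed population be mixed? Twenty out of twenty would not exclude a few percent of nonresponders, but if a quarter were unresponsive, I would have only about a three in a thousand chance of missing them all. Both insertions are homozygous, so segregation gives me no reason to suspect a minority, and nothing here hints at silencing. Other tissues and lower doses might matter to a later experiment, but they are outside what this check has to establish.

I am very sure the reporter still responds. I will expand untreated animals from the same stock, let the plates just run out of food so they are rich in L1 and L2 larvae, and refreeze them as usual, logged as auxin responsive.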